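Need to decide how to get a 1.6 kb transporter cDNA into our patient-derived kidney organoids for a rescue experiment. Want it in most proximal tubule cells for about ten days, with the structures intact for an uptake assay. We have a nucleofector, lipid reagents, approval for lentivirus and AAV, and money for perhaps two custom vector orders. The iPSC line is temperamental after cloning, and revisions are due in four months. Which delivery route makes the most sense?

I'd add AAV6 to the medium of intact organoids. It can label them broadly, unlike lipids or nucleofection, and avoids cloning. AAV2 and AAV9 tend to be much weaker here.

1. Proximal coverage isn't guaranteed, so test stock AAV6-GFP against AAV2 at 100,000 vg per cell. Section at 72 hours and stain with LTL.
2. If most proximal cells label, order the cDNA under EF1α or CAG, with the reporter as your control.
3. Check transporter localisation and tubule health through day ten.

If coverage is poor, spend your second order on lentivirus with a fluorescent marker, puromycin resistance and ideally a UCOE to limit silencing. Transduce iPSCs at MOIs of 1, 3 and 10, select after 48 to 72 hours, and bank the pool early. Differentiate by week seven to allow one repeat, watching for silencing or disrupted differentiation.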